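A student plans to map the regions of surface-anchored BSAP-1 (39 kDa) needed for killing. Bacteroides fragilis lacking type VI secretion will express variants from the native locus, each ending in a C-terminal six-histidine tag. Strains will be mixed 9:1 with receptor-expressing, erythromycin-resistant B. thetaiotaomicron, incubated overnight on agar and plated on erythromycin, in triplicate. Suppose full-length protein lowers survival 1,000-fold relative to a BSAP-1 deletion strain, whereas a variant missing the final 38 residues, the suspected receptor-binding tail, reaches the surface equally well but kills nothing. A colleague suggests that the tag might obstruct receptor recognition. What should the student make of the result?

The student should conclude that the final 38 residues are required for BSAP-1 to kill this target, and that they are dispensable for reaching the surface.

Obstruction by the tag is not a persuasive explanation. The full-length protein carries the same six histidines directly beside the suspected binding tail, where interference would be most likely, yet it lowers survival 1,000-fold. The tag is therefore compatible with receptor recognition. It does have a new neighbour in the truncated protein, but it is small and flexible, and is unlikely to abolish three logs of killing on that account.

Equal surface display rules out poor expression or export as the cause. The deletion strain provides the no-killing baseline, the absence of type VI secretion removes that source of antagonism, and erythromycin restricts the counts to surviving targets.

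The result fits the proposed role of the tail in receptor binding. Because the assay measures killing, it maps a functional requirement without identifying which step of the attack needs those residues.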